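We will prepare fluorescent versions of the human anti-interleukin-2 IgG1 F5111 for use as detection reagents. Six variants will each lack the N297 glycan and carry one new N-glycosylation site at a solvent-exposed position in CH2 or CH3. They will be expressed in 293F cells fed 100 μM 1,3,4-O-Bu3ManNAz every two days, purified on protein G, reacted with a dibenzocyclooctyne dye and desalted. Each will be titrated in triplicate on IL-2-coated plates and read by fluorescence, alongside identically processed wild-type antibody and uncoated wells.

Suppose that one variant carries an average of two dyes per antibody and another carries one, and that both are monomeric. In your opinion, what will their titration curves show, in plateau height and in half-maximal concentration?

Your plate reader responds to the dye left in each well after washing, which is the number of bound antibodies multiplied by their average brightness. Occupancy depends on the Fab arms and the IL-2 coating. Both variants have the same Fabs, their new glycans are far from the binding sites, and both are monomeric, so neither should have an avidity advantage. Unlabelled molecules in the one-dye preparation compete equally with labelled ones, lowering brightness without shifting the curve against total antibody concentration.

The main thing that could hide the difference is quenching. Dyes on the same branched glycan, or on sites facing each other across the Fc, could interact. To erase the plateau difference, however, each dye in the two-dye variant would have to be half as bright. With so few dyes on flexible, exposed glycans, a modest loss is much more likely.

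Signal could also come from something other than IL-2 binding, such as residual free dye or hydrophobic sticking of the conjugate. After desalting and plate washing this should be small, and it would tend to keep rising with concentration and appear in your uncoated wells. Without specific binding, coated and uncoated wells would look alike. Wild-type antibody should give a weak signal, though not necessarily zero, because its N297 glycan is poorly sialylated and so carries little azide.

I expect two saturating curves of the same shape, with the two-dye variant reaching about twice the background-subtracted plateau, or slightly less if there is some quenching. Their half-maximal concentrations should be essentially the same, and the curves should overlay when each is normalised to its own plateau. That midpoint is an apparent value, influenced by coating density and bivalent binding. The brighter variant will rise above background at a lower concentration, giving better detection sensitivity with unchanged affinity.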